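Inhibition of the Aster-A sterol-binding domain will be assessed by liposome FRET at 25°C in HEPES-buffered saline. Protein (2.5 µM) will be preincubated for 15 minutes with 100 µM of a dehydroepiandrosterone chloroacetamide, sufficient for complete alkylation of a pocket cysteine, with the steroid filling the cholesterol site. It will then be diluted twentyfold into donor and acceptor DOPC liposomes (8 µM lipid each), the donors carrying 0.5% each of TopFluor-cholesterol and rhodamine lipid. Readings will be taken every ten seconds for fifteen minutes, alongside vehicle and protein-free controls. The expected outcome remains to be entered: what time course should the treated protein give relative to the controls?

The signal depends on TopFluor-cholesterol leaving the rhodamine-containing donors, which relieves its quenching. After dilution, 125 nM protein faces only 40 nM fluorescent sterol, so extraction into the protein could contribute alongside delivery to acceptors. Both processes require an available pocket, however. A reversible steroid might dissociate on dilution and allow activity to return, but the thioether formed by a chloroacetamide will hold this one in place throughout the fifteen minutes.

Unreacted compound also enters the assay, at nearly 5 µM against 16 µM total lipid. That ratio looks large enough to disturb the bilayers, but the relevant quantity is the amount that partitions into them. The lipid occupies roughly one hundred-thousandth of the volume, and this steroid lacks cholesterol's hydrophobic side chain. An assumed partition coefficient of one to several thousand leaves most of it in water and gives around one mole percent in the membrane. Such loading should neither dissolve nor fuse fluid DOPC vesicles, and a monomeric steroid offers no cavity in which to shuttle the probe.

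The remaining electrophile has little else to attack. DOPC and the fluorophores carry no thiols, and the steroid has no visible absorbance with which to filter or accept their emission. Solvent carried over from the stock is diluted twentyfold and matched by the vehicle control. The alkylated domain may still associate with membranes, but neutral DOPC offers little electrostatic attraction, and transient surface binding is unlikely to move sterol between vesicles without a vacant pocket to shield it from water.

The expected outcome is therefore a nearly flat trace for treated protein, following the protein-free control and sharing any slow spontaneous exchange or bleaching. Vehicle-treated protein should show a clearly faster loss of FRET, with TopFluor emission rising toward a plateau. Neither an initial extraction burst nor a late recovery is expected in the treated sample. Given complete alkylation, this forecast can be entered with high confidence and the assay run as described.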